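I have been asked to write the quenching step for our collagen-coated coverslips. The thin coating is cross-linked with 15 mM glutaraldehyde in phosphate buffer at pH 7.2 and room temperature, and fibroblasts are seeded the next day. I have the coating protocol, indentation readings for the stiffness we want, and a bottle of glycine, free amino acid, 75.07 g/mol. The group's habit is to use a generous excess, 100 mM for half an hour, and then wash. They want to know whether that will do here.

The formula weight of 75.07 tells me that this glycine comes without a counterion. Near pH 7 it is almost entirely a zwitterion with no net charge, and it needs very little pH adjustment.

I would hesitate over a large excess of an amine hydrochloride, such as lysine hydrochloride. Every mole of that brings a mole of chloride, and the added salt appears to slow the reaction with glutaraldehyde, at least as judged by color. A stronger quench can then be slower, even though it reaches the same endpoint. In that case I would time a concentration series alongside a salt-matched control. The same concern would apply to a free base neutralized with hydrochloric acid. My glycine adds practically no salt, so there is nothing for such a control to match, and the usual excess is reasonable.

Here is what I will do.

1. I will dissolve 0.75 g of glycine in our phosphate buffer, check that the pH is 7.2, and bring it to 100 mL, giving 100 mM.
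2. At the end of cross-linking, I will remove the glutaraldehyde in the fume hood and rinse once, so that less aldehyde remains to be captured.
3. I will cover each coverslip with 2 mL of the glycine solution and rock it for 30 minutes at room temperature. The coating is thin, so diffusion should cause little delay.
4. I will wash three times for five minutes in sterile buffer to remove glycine and soluble products.
5. I will indent a spare coverslip after washing and again the next morning to confirm that its stiffness has stopped changing.
6. Because cells are going onto this surface, I will assay the first batch for residual aldehyde before seeding.

The protocol will say 100 mM glycine for 30 minutes, as the group proposed.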